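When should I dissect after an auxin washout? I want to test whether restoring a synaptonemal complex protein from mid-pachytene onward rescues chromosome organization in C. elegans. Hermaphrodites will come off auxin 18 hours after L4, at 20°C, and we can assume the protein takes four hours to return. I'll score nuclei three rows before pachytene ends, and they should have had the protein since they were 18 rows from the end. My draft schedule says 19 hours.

Nineteen hours risks a false failure to rescue. Nuclei manage about 1.2 rows per hour early in prophase, but only 0.8 from mid-pachytene and 0.57 later, averaging 0.68 over your stretch.

That pace hasn't been verified after auxin, so photoconvert rows 19–21 from pachytene's end in five or more Dendra2::H2B gonads following washout. Look for an advance of about eight rows in ten hours. If yours differs, measure late pachytene too and recalculate.

The schedule to try first is 15 rows ÷ 0.68, or 22 hours, plus four for recovery. Plan to dissect 26 hours after washout.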